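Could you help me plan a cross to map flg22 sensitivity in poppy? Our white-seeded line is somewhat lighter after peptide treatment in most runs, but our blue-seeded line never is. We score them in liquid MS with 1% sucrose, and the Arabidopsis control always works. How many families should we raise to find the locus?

Confirm that the parents really differ before raising any. Sucrose can suppress the visible growth response in poppy, and Arabidopsis won't warn you because it responds anyway. This isn't widely tested, so check both parents at 0% and 1% sucrose, with water or 5 µM flg22, keeping everything else equal. Weigh at least eight seedlings per group after six days, compare each treatment with its own mock, and repeat. If both lines are similarly inhibited without sucrose, your cross would be mapping a medium-dependent trait. If the contrast persists, cross them and score the families sucrose-free.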